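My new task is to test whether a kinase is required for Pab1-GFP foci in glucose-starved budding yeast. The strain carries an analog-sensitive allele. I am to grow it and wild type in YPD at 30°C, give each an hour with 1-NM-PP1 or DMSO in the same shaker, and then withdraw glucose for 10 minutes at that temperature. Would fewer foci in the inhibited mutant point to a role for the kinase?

An hour of inactivation just before starvation reminds me of the trouble with temperature-sensitive strains. When yeast grown in YPD at 25°C spend that hour at 37°C, the warming itself inhibits the Pab1-GFP granules expected after 10 minutes without glucose. A poor response in the mutant then can't be pinned on its protein.

Here, though, the inhibitor does the inactivating, and the cultures sit at 30°C from growth through starvation. There is no temperature shift, so I have no reason to shorten the hour, run a heating series or build a depletion strain.

The ordinary controls are already in the design. Wild type with inhibitor tells me whether the compound affects foci without the sensitized kinase, and the mutant with DMSO tells me whether the allele is impaired to begin with. I'll keep inhibitor or solvent in the washes and starvation medium, and count coded images.

I'll run it as written. If foci drop only in the inhibited mutant, I'll conclude that the kinase's activity promotes their formation.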